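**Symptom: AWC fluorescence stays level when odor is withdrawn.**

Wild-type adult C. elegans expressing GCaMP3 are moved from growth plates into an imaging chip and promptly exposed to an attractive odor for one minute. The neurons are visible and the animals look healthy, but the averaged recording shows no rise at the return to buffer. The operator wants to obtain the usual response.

Most people first increase the odor concentration. That is unlikely to help, because adults fresh from food can be unresponsive to isoamyl alcohol at either 10⁻⁴ or 10⁻³. Feeding can effectively switch off the removal response, so a mean near zero is expected even on a working rig. The main remedy is time without food.

1. Hold the worms on a food-free plate before loading them.
2. Find the necessary interval with a pilot at 0, 15, 30, 60 and 120 minutes, using different animals each time. Adopt the shortest interval that gives reliable responses. Results are mixed across laboratories, so use the zero-minute group to check whether feeding has this effect in yours.
3. Log the whole time from leaving food to stimulation, including time in the chip, and keep it equal across groups.
4. Make odor-free recordings at the same intervals. Prolonged starvation can increase spontaneous AWC transients, as it does in larvae by about two hours. That timing does not tell you when adults will respond to odor.
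5. Record at least ten animals per condition. Using a fixed baseline window for F₀, calculate ΔF/F₀ = (F − F₀)/F₀. Plot individual post-removal peaks with the mean and compare them with buffer-only switches, since noise alone yields positive peaks.
6. Whenever a group looks flat, run starved wild-type animals in the same session. A response confirms that the indicator and delivery work. If they are also flat, inspect both.
7. Test any mutants both fed and starved. Animals lacking CMK-1 can respond in either state, and such a loss of feeding control can be mistaken for heightened sensitivity.

The mechanism is unsettled, and a flat trace neither excludes undetectably small signals nor means that the worm cannot smell. This advice covers GCaMP3 with one-minute isoamyl alcohol or benzaldehyde pulses. Repeat the fed and starved comparison for longer pulses, other neurons or more sensitive indicators.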